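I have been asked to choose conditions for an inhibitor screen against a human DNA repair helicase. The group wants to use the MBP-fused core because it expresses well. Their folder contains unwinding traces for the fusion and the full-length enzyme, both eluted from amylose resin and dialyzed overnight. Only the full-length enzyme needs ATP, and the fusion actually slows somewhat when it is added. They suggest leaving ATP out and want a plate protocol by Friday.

My whole protocol depends on what powers that fusion. A shortened core may keep nucleotide from the expression host even when its full-length parent comes out clean. If so, I would be screening with an uncontrolled fuel supply that could vary between batches, and potencies for ATP competitors would be hard to interpret. Neither brisk unwinding nor slowing by ATP rules this out.

I will start with buffer-blanked A260/A280 readings of both stocks. A fusion near 1 beside a parent near 0.6 would be suspicious. Then I will reserve an aliquot and dialyze the rest through fresh changes until the ratio stops falling, aiming for 0.6. After checking integrity by SDS-PAGE, I will compare both portions at matched concentrations, with and without ATP.

If the redialyzed fusion requires ATP, I will screen that material at a defined ATP concentration and check every batch's ratio. If it is inactive either way, I have probably damaged it. If it still works unaided, I must examine nuclease activity and passive melting before screening anything. Retention has little direct evidence behind it, so I will let this comparison settle the buffer recipe.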